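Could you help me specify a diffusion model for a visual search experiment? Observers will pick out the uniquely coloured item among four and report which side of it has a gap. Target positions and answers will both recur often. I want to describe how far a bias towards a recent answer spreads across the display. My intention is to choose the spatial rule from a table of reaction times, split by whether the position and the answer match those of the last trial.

Choose the rule from the entire sequence. Your table will show almost no repetition benefit after a target moves, which invites a strictly local model. Answers given at least two trials ago do help at other positions, perhaps because the remembered position grows less precise with age.

1. Plot switch minus repeat reaction time at lags 1 to 8, split by whether today's target location held a target, a distractor or nothing at that lag.
2. Give every position j a starting bias b(j). After each trial, set b(j) to λb(j) + αrw, where r is +1 or −1 for the answer, α is the step size and λ is retention, between 0 and 1.
3. Fit three forms of w: decreasing with distance from the target, 1 everywhere, and 1 at the target with 0 elsewhere.
4. Hold the colour and position priming rules constant, compare AIC, and overlay the predictions on your plot.

For displays like yours, the decreasing weight fits considerably better than the other two. Make it your working model and report both extremes beside it.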